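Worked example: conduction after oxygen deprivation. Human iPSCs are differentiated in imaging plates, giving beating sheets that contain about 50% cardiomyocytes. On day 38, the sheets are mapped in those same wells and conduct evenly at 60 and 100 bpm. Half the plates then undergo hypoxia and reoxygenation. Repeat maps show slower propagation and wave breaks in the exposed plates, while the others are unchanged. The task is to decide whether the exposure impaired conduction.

Before assigning wave breaks to an injury, ask whether handling could have produced them. Mixed iPSC-derived cultures that are dissociated beyond approximately day 20 can fail to rebuild an evenly conducting layer. For that reason, cultures that need transferring are best replated on days 12-18 and left at least 10 days before mapping.

Here the cells were recorded in the wells where they differentiated. Their network was never taken apart, so their ability to rebuild it has no bearing on the result. The ordinary comparison of exposed and unexposed cultures is appropriate.

Assign an activation time to each pixel, and calculate velocity as distance along the propagation path divided by the difference in activation time. Use recordings with 1:1 capture at a common pacing rate. Subtract each well's baseline velocity from its final value, average within plates, and compare these changes between groups. The plate is the experimental unit because whole plates received the exposure. Report wave breaks and lost capture separately. A reproducible decline confined to exposed plates supports the conclusion that hypoxia and reoxygenation impaired conduction.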